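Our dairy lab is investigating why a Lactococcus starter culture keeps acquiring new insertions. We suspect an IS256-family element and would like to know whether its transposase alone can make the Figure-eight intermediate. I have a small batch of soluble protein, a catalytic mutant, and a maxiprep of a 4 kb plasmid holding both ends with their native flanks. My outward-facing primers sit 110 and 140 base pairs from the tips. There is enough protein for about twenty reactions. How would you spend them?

Linearize the donor before it meets the transposase. Choose a restriction enzyme that cuts once in the backbone, away from the ends and their flanks, confirm complete digestion, and clean up the DNA. Your maxiprep is mostly supercoiled, and on that form an active copy-out/paste-in enzyme may make no detectable junctions, even if it favors supercoiled DNA as an integration target. You could spend all twenty reactions varying metals and learn nothing.

Then proceed as follows.

1. Make linear donor your main condition, and pair it with an equal amount of uncut plasmid.
2. Add two controls, one with a linear donor carrying a single end and one with your catalytic mutant on linear two-ended donor.
3. Begin at around 0.25 micromolar protein. Concentrations of a few micromolar risk aggregation, especially without DNA. Withdraw samples at several times to settle the incubation.
4. Stop the reactions, then cut the supercoiled samples with the same restriction enzyme. This guards against amplification bias, but it does not replace cutting beforehand.
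5. Run the outward PCR, because joining is likely to be too inefficient to see directly. Expect 110 + 140 base pairs plus a spacer. A spacer of 6–8 would give 256–258 base pairs, although yours may differ.
6. Clone the band and sequence a few dozen colonies, since true junctions may be a minority. Match each spacer to the donor's flanks. The end whose flank supplied it was attacked, and either end can be the attacker.
7. If nothing appears, test the protein by integrating precleaved end oligonucleotides into a supercoiled target. Include the whole subterminal binding site, and avoid ends shorter than about 25 base pairs.

The preference for linear donor is not established across the family, so let your paired tubes decide. Whichever form works, it will not tell you what the element prefers inside your starter cells.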